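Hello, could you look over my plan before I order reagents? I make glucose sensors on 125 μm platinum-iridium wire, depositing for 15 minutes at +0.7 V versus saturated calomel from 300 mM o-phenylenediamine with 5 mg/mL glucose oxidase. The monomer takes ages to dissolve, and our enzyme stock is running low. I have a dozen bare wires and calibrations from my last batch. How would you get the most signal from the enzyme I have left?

Most people would first dilute the monomer, expecting more enzyme per unit of polymer. That can backfire, because dilute baths may trap very little active enzyme. At 10 mM you could lose well over nine-tenths of your sensitivity while ascorbate blocking still looks perfect.

Keep 300 mM and drop the enzyme to 1 mg/mL, which should cost little or no signal. Not every lab sees the same trend, so coat four wires that way, four your old way and four with less monomer. Compare their glucose slopes, then pick the lowest ascorbate-to-glucose current ratio at 1 mM each.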